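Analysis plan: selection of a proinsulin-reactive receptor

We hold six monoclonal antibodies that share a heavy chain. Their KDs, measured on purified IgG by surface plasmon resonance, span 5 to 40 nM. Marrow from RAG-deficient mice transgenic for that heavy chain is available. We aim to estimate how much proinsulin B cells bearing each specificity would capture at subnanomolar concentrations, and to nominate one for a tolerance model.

These KDs arise from secreted antibody binding antigen on a sensor chip. On a B cell, both isotype and surroundings can differ, and occupancy calculated as concentration/(concentration + KD) can put clones in the wrong order. How often this happens is unknown, so we will measure all six as receptors.

Each light chain, plus a nonbinder, will be transduced into IL-7-cultured marrow. Analyses will use a common narrow gate on Fab-stained surface immunoglobulin.

We will titrate singly biotinylated mouse proinsulin from physiological levels to saturation, then repeat with unlabeled protein, detected by a noncompeting antibody after brief, equally timed washes.

The primary endpoint will be occupancy near physiological concentration, defined as (signal − background)/(saturated signal − background). The supporting endpoint will be half-life, 0.693/koff, from fitting background + amplitude × exp(−koff × t) during an unlabeled chase. These endpoints will override the IgG ranking.

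Before breeding, we will transfer the nominated cells into the intended strain and stain spleen and draining nodes for captured proinsulin about a week later.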